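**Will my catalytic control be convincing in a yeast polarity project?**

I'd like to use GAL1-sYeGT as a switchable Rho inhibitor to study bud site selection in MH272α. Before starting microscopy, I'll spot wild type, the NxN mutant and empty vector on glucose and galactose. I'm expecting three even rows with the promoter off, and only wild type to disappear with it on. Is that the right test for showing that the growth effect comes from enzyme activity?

**Best answer**

Those are the right plates, but expect the difference on glucose. In your strain, uninduced GAL1-sYeGT already supplies enough active enzyme to reduce growth, while NxN grows. On galactose, neither grows. With your current expectations, you could blame the glucose result on pipetting and decide from galactose that activity doesn't matter.

Start with fresh transformants kept in selective glucose medium. Set each to an A600 of 1.0, and trust that measurement for loading. Spot 4 µL of fivefold dilutions, with all three constructs on each plate, and give them three to five days at 30 °C. The vector should grow on both sugars. If it doesn't, sort out the medium or strain first.

Also compare the two proteins after a short induction, because a scarce mutant could grow better for that reason alone. If their levels are similar and only wild type is inhibited on glucose, you have shown that this inhibition needs catalysis. For your microscopy, use empty-vector cells as the unperturbed reference, since glucose does not fully switch off this inhibitor's effect.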